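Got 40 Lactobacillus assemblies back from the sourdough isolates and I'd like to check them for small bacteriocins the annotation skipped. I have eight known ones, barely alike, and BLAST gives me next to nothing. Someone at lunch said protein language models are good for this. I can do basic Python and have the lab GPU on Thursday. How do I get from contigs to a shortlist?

I'd extract every short ORF, rank them with ESM-1b or ESM-2, and let gene neighbourhood decide the shortlist. Before Thursday, run the assemblies through BAGEL4 and antiSMASH, which may find many of your bacteriocins outright.

Use EMBOSS getorf or orfipy to extract ORFs of 20 to 120 codons, allowing ATG, GTG and TTG starts. Check the minimum length, which is set in nucleotides. Drop those mostly inside longer annotated genes and collapse duplicates, keeping their coordinates.

Embed the rest with ESM-1b or ESM-2 650M, averaging the last layer over residues and excluding padding and special tokens. Allow a few hours, and test the script on a hundred sequences beforehand. Leave the vectors unnormalized and take the 50 nearest by Manhattan or Euclidean distance for each of your eight separately, since they're so different. With ESM-1b, cosine similarity can bury real relatives among a genome's ORFs, possibly because it ignores vector length. Use full precursors as queries, because your ORFs will include leaders. Add more from BAGEL's database if you can. The best metric may vary by model and family, so include a known producer's whole genome and keep whichever ranks its bacteriocins highest, excluding self-matches.

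Favour candidates with a ribosome binding site, a double-glycine leader, and a peptidase-containing ABC transporter or immunity gene within about 10 kb. Not every class has that leader, so treat it as a bonus. If the rankings look like noise, inspect the small ORFs around those transporters directly. Check next door to every good hit too, as two-peptide bacteriocins are common in lactobacilli.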